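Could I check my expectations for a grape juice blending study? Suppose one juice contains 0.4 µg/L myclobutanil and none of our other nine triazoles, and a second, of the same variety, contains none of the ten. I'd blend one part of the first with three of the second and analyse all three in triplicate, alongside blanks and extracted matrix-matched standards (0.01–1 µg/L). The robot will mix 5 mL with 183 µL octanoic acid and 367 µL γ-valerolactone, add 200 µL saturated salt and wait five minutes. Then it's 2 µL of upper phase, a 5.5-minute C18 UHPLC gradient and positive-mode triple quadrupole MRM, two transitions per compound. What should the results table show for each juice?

You should see myclobutanil at about 0.4 µg/L in the first juice, not detected in the second, and about 0.1 µg/L in the blend. The other nine triazoles should be not detected in all three, and the blanks should be clear.

The blend is a fourfold dilution, which leaves it ten times above your lowest standard, so both positive samples sit comfortably within the calibration. Extracting 5 mL into roughly 0.2 mL gives up to about 25-fold enrichment, so the blend would put a few picograms on the column, a reasonable amount for a triple quadrupole. Because your standards are extracted from matrix too, incomplete recovery and ion suppression are largely built into the curve.

With a gradient that short, I do wonder whether something from the grapes could co-elute and pass for a fungicide, or hide one. To give a false identification, though, it would need the same retention time, the same precursor mass and both product ions in the right ratio, which is a lot to ask. Something overlapping just one transition would upset the ion ratio, and a natural grape component would very probably appear in the second juice as well, since it's the same variety. That similarity also means blending should hardly change suppression. I see no reason to expect interference to alter the table.

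The triplicates should therefore scatter modestly around 0.4 and 0.1 µg/L, in a ratio close to four to one. Enter all the remaining results as below the detection limit for that compound.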